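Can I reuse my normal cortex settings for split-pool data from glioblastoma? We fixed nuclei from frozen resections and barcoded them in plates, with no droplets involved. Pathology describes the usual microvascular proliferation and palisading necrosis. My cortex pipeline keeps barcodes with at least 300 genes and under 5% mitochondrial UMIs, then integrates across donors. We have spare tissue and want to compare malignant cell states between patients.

**Best answer:** Change the mitochondrial limit before anything else. In healthy cortex, a high fraction usually means a dirty nuclear preparation. In a necrotic tumor, it can also come from cells that were dying before resection, whichever way you barcode them. A 5% limit can then delete the bulk of a specimen and whole malignant states with it.

Begin by measuring RIN on the spare tissue, aiming for 7 or better, and put adjacent sections aside. Clean up ambient RNA and doublets. Try minimums of 500 UMIs and 300 genes, then tune them to your platform's distributions.

For each barcode, take 100 × mitochondrial UMIs / total UMIs, and let everything up to about 50% through. Make a table showing how much of each specimen would have vanished at 5%, 10% and 20%. The 50% figure is borrowed from limited experience in thyroid cancer, so treat it as a starting point.

Next, normalize with SCTransform, regress out that percentage and cluster. If a mitochondria-heavy cluster survives, name it separately and subcluster it. Look at lineage and proliferation genes, and infer copy number. Chromosome 7 gain with chromosome 10 loss would point to glioblastoma cells.

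Now ask the tissue. Decent RIN and counts make degradation less likely, but cleaved caspase-3 staining or a sharply outlined high-mitochondrial zone on a spatial assay is more convincing, because both bypass extraction. Keep what this evidence supports, and throw out low-complexity clusters you cannot assign to a lineage. Run your comparison including and excluding the mitochondria-heavy nuclei. If they simply follow your worst preparations, go back to strict filtering.

Finally, look before you integrate, since patient-specific clusters may be real. Process a mixture of two patients alongside one of them alone, and identify donors by genotype. If donor rather than library determines clustering, leave the data unintegrated. Recheck for batches made on other days.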